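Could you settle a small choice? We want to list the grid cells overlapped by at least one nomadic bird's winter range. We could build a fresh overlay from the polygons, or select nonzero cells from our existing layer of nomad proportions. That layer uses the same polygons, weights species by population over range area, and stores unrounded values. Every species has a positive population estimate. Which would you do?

Your layer substitutes range-wide densities for local ones, and borrowed weights of that kind can distort a proportion, probably by exaggerating locally rare members. If you needed to know how large the share was, I would want it validated against counts alongside an equal-weight version.

You are asking only whether it exceeds zero. Since every species has a positive weight, any overlapping nomad makes the proportion positive, and a cell without one scores exactly zero. The values could be badly wrong and the list would be unchanged.

Use the existing weighted layer and select all cells above zero. Rebuilding would return the same cells.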